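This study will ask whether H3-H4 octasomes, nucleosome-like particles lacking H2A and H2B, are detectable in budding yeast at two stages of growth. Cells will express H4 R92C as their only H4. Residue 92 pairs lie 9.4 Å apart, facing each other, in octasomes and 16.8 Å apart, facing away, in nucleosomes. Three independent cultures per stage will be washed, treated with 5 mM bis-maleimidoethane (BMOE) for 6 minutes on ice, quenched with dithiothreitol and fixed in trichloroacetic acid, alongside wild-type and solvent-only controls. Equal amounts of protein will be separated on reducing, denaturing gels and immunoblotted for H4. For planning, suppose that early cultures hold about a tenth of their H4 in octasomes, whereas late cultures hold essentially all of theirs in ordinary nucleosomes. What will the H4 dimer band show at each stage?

Let's follow H4 from the cell to the blot. BMOE crosses membranes, and washing removes competing thiols from the medium. Glutathione will consume some inside, but 5 mM in the surrounding buffer provides a large reservoir at ordinary cell densities.

Once one maleimide attaches, the other can reach a partner, or the partner can be capped by a second BMOE. Capping costs us yield, but a facing cysteine 9.4 Å away has a high effective concentration, so bridging should compete well. Not every H4 in an octasome need have a suitably placed partner, either, so we should expect less than the full tenth to become dimer.

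Could ordinary nucleosomes give the same band? BMOE spans about 8 Å, and with both side chains pointing favourably we might bridge roughly 13 to 14 Å between backbones. Here we have 16.8 Å, with the residues facing away in a folded core. To rival the early signal, several percent of nucleosomes would have to distort substantially and react within six minutes on ice, which is unlikely. The other yeast core histones also offer no native cysteines as partners.

Next, dithiothreitol quenches remaining maleimides before we unfold anything, and acid stops further reaction. The thioether links survive the reducing gel.

We therefore expect a modest dimer band near 23 kDa in early cultures, roughly a few percent of H4, above a dominant 11 kDa monomer. Late cultures should show little or no dimer, as should wild-type and solvent controls. The band will track octasomes while underestimating their absolute share.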